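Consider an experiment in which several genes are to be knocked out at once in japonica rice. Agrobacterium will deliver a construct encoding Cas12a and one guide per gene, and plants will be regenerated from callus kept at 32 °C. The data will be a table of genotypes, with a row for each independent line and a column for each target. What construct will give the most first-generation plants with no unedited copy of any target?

Each cell in the table records whether zero, one or two alleles were edited. A row succeeds only if every cell reads two. The quantity to maximize is thus F = lines biallelic at all targets / lines genotyped.

F cannot exceed the biallelic rate at the weakest site. Counting plants with any edit hides this, because a construct could edit something in every row without completing one.

Those edits require guides to be transcribed, released from their transcript and loaded into the nuclease. Since Cas12a can do the releasing, one might deduce that a strongly transcribed compact array is enough. In practice, an array carrying only terminal ribozymes can edit poorly, even with a strong Pol II promoter of its own. Combining a dedicated promoter with ribozymes around every crRNA brings F close to one for LbCas12a at four targets, while either feature alone falls short. Nobody knows why the combination does better. The ranking rests on a single guide set and results vary among laboratories, so the procedure includes a check.

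1. Build a guide cassette apart from the nuclease, driven by a Pol II promoter such as maize ubiquitin. Fill it with tandem hammerhead–crRNA–HDV units, which Golden Gate cloning can join. This is the central design choice.
2. Make a compact array with identical spacers, so that guide quality cannot be mistaken for a layout effect.
3. Transform both in parallel. Because a proportion from a few rows is unstable, collect 30–60 independent lines per construct.
4. Fill in every cell, verify the calls by sequencing and compute F for each construct. The per-guide design works with up to 16 guides using LbCas12a, but do not count on a complete row at that scale.

Two poor values call for testing guides singly and checking the nuclease and temperature. Otherwise, accept the larger cassette if its F is clearly greater, and choose the array if it ties or leads.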